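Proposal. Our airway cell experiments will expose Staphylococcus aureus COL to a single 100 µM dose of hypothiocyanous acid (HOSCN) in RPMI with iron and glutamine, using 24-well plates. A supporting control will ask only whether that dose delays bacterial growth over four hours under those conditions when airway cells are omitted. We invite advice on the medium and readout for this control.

Review. A single medium can give a misleading picture of susceptibility, because it may affect both the chemical and the organism in ways its formula doesn't reveal. Indeed, COL pauses for one to two hours at 135–250 µM HOSCN in LB, but hardly at all in thiol-poor supplemented RPMI, for unknown reasons. A negative result in RPMI would therefore be poor evidence of general resistance.

Your question, though, concerns only the conditions of your airway experiments. Any protection that RPMI affords belongs in the answer, and greater sensitivity in broth cannot change it. Match the control to the experiment as usual: use the same supplemented RPMI, plates and inoculum, add 100 µM HOSCN or an equal volume of buffer, and follow OD in three independent cultures for four hours.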